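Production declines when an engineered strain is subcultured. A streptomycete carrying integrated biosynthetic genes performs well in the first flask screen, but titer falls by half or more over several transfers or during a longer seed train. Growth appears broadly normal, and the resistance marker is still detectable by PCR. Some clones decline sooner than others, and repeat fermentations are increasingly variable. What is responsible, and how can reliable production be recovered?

The likeliest cause is that low-producing variants arise and outgrow the producers. Production is costly, so even a small growth advantage compounds over transfers, and the random timing of mutations explains the differences between clones and runs. Marker PCR is little reassurance, since it stays positive if the pathway is damaged or only some cells retain it.

I would first suspect deletion or mutation within the construct, particularly recombination between repeated promoters, homologous modules or tandem copies. Next is loss of the whole insert from part of the population, especially after single-crossover integration. The third possibility is host degeneration through chromosome arm deletions or regulatory mutations, often accompanied by altered pigment or sporulation.

To distinguish them, plate early and late cultures without selection, patch about 100 colonies of each onto antibiotic, and assay around 20 from identical fresh seeds. A mixture of high and low producers supports takeover, while sensitive colonies indicate insert loss. Sequence two or three resistant poor producers alongside a good early isolate, preferably with long reads. An intact construct points toward the host. If all reisolates recover full titer, look instead at seed age, inoculum size and pellet form.

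To recover production, return to the earliest stock, purify single spores, and choose clones that hold their titer for a few transfers beyond what your process needs. The best initial producer is often not the most stable. Make master and single-use working banks in 20% glycerol at minus 80 °C, start every run from a fresh vial, and keep to one or two seed stages in a medium that suppresses production. Antibiotic in the seed helps only against loss of the marker.

If every clone still declines, rebuild with nonrepeated parts and inducible or late-acting promoters, and strengthen export or self-resistance if the product is toxic. Use double-crossover integration if the insert is excising, or change host if its chromosome keeps rearranging.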